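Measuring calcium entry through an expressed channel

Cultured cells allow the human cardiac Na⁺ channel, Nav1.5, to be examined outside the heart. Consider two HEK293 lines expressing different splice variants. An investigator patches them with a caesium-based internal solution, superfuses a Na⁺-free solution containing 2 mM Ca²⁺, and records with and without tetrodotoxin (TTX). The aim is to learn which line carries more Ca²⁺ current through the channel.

A difference trace arises from every ion whose movement the blocker stops. Nav1.5 is slightly permeable to Cs⁺ and K⁺, and internal Cs⁺ is far more concentrated than external Ca²⁺. Consequently:

I(control) − I(TTX) = inward Ca²⁺ current + outward Cs⁺ current.

The outward term shifts reversal negative and may overwhelm the inward term. Ranking the lines by this sum need not rank their Ca²⁺ currents.

The remedy is to remove the outward carrier. Fill pipettes with 150 mM N-methyl-D-glucamine (NMDG), which is impermeant, plus 4 mM Mg-ATP and 5 mM EGTA, at pH 7.3. Bathe both lines in 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4. Adjust both solutions with HCl. From −100 mV, apply pulses spanning −90 to −25 mV, repeat in at least 10 µM TTX, and compare the capacitance-normalised difference curves.

Masking occurs in mouse apical myocytes but remains only plausible in cell lines. Recording each line with each internal cation will show whether it applies.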